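Anything attached to a molecule can alter its encounters with other molecules. The bacterial shell proteins CcmK3 and CcmK4, for example, are tagged to see whether they purify together. Tagging both at the C-terminus understates their association, probably in part because that version of CcmK4 gets cleaved. The measurement describes the modified pair, although we meant to study the originals.

Exercise.

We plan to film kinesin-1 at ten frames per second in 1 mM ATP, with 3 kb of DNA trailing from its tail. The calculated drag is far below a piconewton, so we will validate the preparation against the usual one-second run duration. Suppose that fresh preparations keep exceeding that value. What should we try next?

Solution. A modified molecule is being held to the standard of an unmodified one. An appendage can change contacts without exerting any appreciable force, so the drag calculation clears only one possibility.

The DNA corresponds to the tag, and time on the microtubule to co-purification. The direction, however, is particular to motors: this cargo can lengthen runs by roughly 35–50%, on limited evidence. The DNA diffuses about ten times more slowly than a bare motor, probably allowing detached motors to rebind unseen. We could be discarding good preparations.

Moving a tag helps the shell proteins, but DNA diffuses slowly wherever it is attached. Instead, label it in a second colour and score motors with and without it in the same chamber. Fit both groups with the same minimum duration, and bootstrap the ratio of their means. Expect about 1.5, and judge the preparation by its cargo-free motors.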